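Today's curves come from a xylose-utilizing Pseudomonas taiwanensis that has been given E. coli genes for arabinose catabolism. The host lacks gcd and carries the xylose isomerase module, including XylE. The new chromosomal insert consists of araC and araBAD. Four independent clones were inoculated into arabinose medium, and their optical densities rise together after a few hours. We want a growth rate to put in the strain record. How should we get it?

We fit the curves in the ordinary way. Subtract the medium blank, plot the natural logarithm of OD against time, and take the slope of the straight portion. Do that for each clone, then report the mean and standard deviation, with the lag listed separately. The doubling time is ln(2) divided by the slope.

When would that number mislead us? If cultures sat for days and then took off at scattered times, we might be measuring mutants. That can happen in this host when the insert includes the transporter gene araE, which can hinder growth even as one natively regulated copy. We would then retest colonies and sequence their cassettes before trusting any slope.

But look at what went into this strain. There is no araE, and independent clones start promptly and together. Existing uptake is evidently enough to support growth. Experience with these cassettes varies among laboratories, which is why you should always overlay your own replicates. Ours agree, so the fitted rate goes into the record.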